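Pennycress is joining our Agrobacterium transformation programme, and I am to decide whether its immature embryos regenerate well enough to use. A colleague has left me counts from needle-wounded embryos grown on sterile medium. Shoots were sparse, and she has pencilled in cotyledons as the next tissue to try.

I cannot treat her counts as a ceiling. In immature camelina embryos, inoculation can roughly double shoot formation after pricking, despite doing little alone. That evidence is slim, and pennycress might lose shoots instead, so I will borrow no multiplier. I will run replicate dishes with wounding, inoculation, both and neither, plus a wounded mock inoculation, all with Timentin and without selection. Shoots per starting embryo in the wounded, truly inoculated dishes will decide whether we keep this explant.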